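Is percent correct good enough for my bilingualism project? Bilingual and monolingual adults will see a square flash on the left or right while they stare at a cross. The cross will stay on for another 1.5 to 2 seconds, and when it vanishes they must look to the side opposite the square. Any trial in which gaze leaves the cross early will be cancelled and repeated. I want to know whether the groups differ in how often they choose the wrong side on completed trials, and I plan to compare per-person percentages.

Yes, your percentages will answer that question.

They become misleading when people have to commit to an eye movement just as the stimulus arrives. In human look-away tasks with that kind of urgency, movements beginning about a tenth of a second after the stimulus are drawn toward it more often than not, and accuracy recovers soon afterward. A group can then lose points simply by moving sooner. The picture varies from lab to lab, which is why anyone running a rushed version should plot accuracy against the time from stimulus to movement.

Your cross, however, stays on for at least 1.5 seconds after the square. Every scored movement will start long after that brief pull has passed, and none can be a guess made before the square was seen. Someone who reacts to the vanishing cross a little faster than everyone else has still had ample time to work out the side.

Divide each person's correct trials by their completed trials, and compare the groups with the person as the unit of analysis. Report the difference and its confidence interval as planned.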